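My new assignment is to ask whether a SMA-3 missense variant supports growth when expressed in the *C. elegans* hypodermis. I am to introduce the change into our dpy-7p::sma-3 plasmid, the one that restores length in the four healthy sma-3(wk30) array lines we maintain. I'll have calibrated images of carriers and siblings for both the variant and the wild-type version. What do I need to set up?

A collagen promoter driving sma-3 makes me pause. On arrays, rol-6p::sma-3 can leave mutants short even though it improves rescue alongside pharyngeal constructs, and the reason is unresolved. With an untested driver, I would start from elt-3p::gfp::sma-3 and try combinations before dismissing the hypodermis. Experience differs from lab to lab, which is why each should check its own construct.

Ours already rescues this allele in four healthy lines, so it meets that check. Replacing it would cost me a working reference, and adding pharyngeal constructs would muddy a question about the hypodermis. The ordinary comparison will do.

First, I'll make the substitution and sequence the plasmid to confirm that nothing else has changed.

Second, I'll inject the variant and wild-type plasmids separately into wk30, using the concentration, marker and carrier DNA from our existing recipe. Fresh wild-type lines will serve as the positive control for this round of injections.

Third, I'll keep several independent, healthy lines of each. Arrays vary in expression, and I don't want to mistake one poor array for a defective protein.

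Fourth, I'll collect timed egg lays, grow everything together at 20°C, and photograph carriers and non-transgenic siblings at 96 and 120 hours. The second session gives the slower mutants time to develop. I'll code the images before tracing them.

Finally, I'll divide mean carrier length by mean sibling length for each line and compare those ratios between constructs, treating lines as the replicates. Similar gains would mean the variant supports growth when supplied from a multicopy array. Consistently smaller gains would point to a defect in its activity or abundance. If the fresh wild-type lines fail, I'll troubleshoot the injection mix before interpreting the variant.

I'm keeping the dpy-7 promoter and ordering the mutagenesis primers today.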